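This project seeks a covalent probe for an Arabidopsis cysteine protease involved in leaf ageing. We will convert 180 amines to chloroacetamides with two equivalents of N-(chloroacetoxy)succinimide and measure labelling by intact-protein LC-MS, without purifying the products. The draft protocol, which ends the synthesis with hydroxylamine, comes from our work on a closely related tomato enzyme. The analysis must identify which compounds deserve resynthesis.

A quick analysis could score wells with no detectable adduct as inactive when the protein signal itself had disappeared. Carried-over hydroxylamine can have this effect, and tolerance in the tomato enzyme does not predict tolerance in its relative. How often plant proteins are affected is unknown, so we will check directly.

**Choice of condition.** Before screening, the protease will undergo the full assay incubation with DMSO, hydroxylamine alone, quenched amine-free reaction mixture and unquenched amine-free mixture. We will compare absolute intensities, masses and adducts. If the signal survives hydroxylamine, we will quench at the tested concentration. If it falls, we will omit the quench, provided the unquenched blank leaves the protease mostly unmodified. If neither condition works, we will reduce the ester or purify.

**Background.** Each plate will include reagent-only wells to measure chloroacetylation, at about 76 Da per addition. Wells lacking protein signal will be recorded as missing.

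**Hit definition.** The expected single adduct must exceed that of the purified parent at equal concentration. Multiple labelling disqualifies a compound, and rankings will stay within one quench condition.

**Confirmation.** Hits will be purified, retested and profiled for selectivity in leaf lysate.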